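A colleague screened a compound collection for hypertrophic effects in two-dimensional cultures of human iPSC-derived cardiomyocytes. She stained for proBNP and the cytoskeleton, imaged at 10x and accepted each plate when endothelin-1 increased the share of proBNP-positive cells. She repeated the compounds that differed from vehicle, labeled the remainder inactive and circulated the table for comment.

The inactive labels are premature. These images can conceal two- to fivefold increases in NPPA or NPPB mRNA. Even endothelin-1 can yield unenlarged cells with brighter fibers covering about a fifth less area.

She should test every compound by qPCR after 24 hours, using two reference genes and several differentiations to estimate 2^−ΔΔCq versus vehicle. A negative requires responses to endothelin-1 and moderate-strength bryostatin-1 (10 nM), plus upper confidence limits for both transcripts beneath a vehicle-derived threshold. Support across lines is thin, so she should image bryostatin-1 to gauge her own sensitivity.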